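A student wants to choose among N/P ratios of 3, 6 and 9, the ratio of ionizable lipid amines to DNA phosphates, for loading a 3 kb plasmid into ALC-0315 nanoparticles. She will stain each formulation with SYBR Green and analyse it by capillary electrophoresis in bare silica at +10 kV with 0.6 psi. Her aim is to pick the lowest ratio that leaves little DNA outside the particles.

**1. Would a single main peak show that loading is complete?**

No. Free plasmid co-migrates with the particles under these conditions, although free mRNA separates. She should add a dynamic neutral coating to suppress electroosmotic flow and use −10 kV with 0.6 psi, which makes free DNA appear first. Since only one plasmid's unquantified traces support either behaviour, she must verify the separation herself.

**2. How does she verify it?**

A plasmid spike and propanol disruption should each boost the early peak where plasmid alone runs, though complexes of DNA and lipid could also lie there. For each ratio, she then runs plasmid, intact particles and two known spikes in both modes, requiring a separate peak that increases by the amounts added.

**3. Can she rank the ratios by peak area share?**

No, because intact formulations with similar total DNA give different areas. She should first try dividing free DNA in intact aliquots by total DNA in fully disrupted ones, each calibrated with matrix-matched standards. If a mode passes, she picks the lowest ratio meeting her target. If none does, she chooses using an independent assay.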